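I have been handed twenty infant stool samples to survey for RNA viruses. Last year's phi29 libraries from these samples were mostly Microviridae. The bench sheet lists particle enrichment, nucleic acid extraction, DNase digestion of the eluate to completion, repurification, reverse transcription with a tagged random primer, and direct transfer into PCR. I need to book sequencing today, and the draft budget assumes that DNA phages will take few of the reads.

The DNase comes after extraction, when capsids no longer protect phage genomes. With total nucleic acid, I would worry, because tagged reverse transcription run straight into PCR recovers single-stranded DNA without separate second-strand synthesis. Microviridae can then dominate as much as after phi29, so switching would neither reliably reduce them nor test their abundance. Here their DNA is gone before priming, so I will book the run as budgeted. Labs report mixed experience with that effect, and I will check our own family counts during routine quality control.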